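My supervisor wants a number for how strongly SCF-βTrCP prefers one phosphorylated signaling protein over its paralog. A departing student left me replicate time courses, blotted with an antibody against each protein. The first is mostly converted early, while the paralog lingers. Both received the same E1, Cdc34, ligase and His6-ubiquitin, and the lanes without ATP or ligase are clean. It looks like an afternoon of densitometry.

What would a ratio from these blots mean? It would combine the ligase's preference with each protein's tolerance of tagged ubiquitin. His6 can strongly impede modification of one substrate and leave another alone, and clean dropout lanes would never reveal that. There is too little evidence to predict which proteins are sensitive or to apply a correction factor.

So I need bench time first. I will repeat both time courses with matched concentrations of untagged and His6-ubiquitin, changing nothing else. Using unsaturated exposures, I will measure the unmodified band U, plot 1 − U(t)/U(0), and take the early slope after subtracting any ligase-independent loss.

Should only the paralog accelerate without the tag, the old blots exaggerated the preference. Should both accelerate similarly, I will suspect a general fault in the tag or stock. Should neither change, I will check the paralog's phosphorylation, folding and binding, and try another E2.

In every case, my supervisor gets the ratio of initial rates with untagged ubiquitin, labeled as an in vitro result with Cdc34.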